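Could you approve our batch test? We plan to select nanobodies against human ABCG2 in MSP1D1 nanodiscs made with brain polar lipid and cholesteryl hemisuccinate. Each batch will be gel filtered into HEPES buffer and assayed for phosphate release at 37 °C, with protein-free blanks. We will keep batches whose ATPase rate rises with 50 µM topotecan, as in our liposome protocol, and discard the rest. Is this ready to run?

Background phosphate is the usual concern, but your HEPES buffer and blanks take care of it. I am more interested in the pass criterion, which was set in one environment and will be applied in another.

An enzyme that turns over both empty and loaded gives you a weighted average of two speeds. Substrate moves more molecules into the loaded cycle, which raises the average only if that cycle is the faster one. If new surroundings speed up the empty cycle enough, the same substrate becomes a brake.

ABCG2 idles slowly in liposomes and much faster in your discs, fast enough to outrun its topotecan-loaded cycle. Healthy batches would therefore fail your test, and you would throw away the very material you need.

Topotecan is a transported substrate that stimulates ABCG2 in liposomes but slows it in these nanodiscs, probably because it delays the closure needed for hydrolysis. The discs have not simply reached top speed, since the smaller estrone-3-sulfate still stimulates them. Make a rise with 50 µM estrone-3-sulfate your criterion. On each batch, run it beside drug-free, topotecan and known inhibitor wells, using 2 mM ATP and 10 mM MgCl₂. Confirm the pattern on an independent reconstitution before fixing numerical limits, and write into the protocol that topotecan is expected to fall below the drug-free rate.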